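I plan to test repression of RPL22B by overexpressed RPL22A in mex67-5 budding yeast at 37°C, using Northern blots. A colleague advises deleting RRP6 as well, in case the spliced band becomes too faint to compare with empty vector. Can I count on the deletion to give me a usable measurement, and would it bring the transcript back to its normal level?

The deletion raises RPL22B RNA in export-blocked cells and reveals repression that depletion had hidden. Full recovery is not established, and results differ between labs, so check your shifted empty-vector cells first. Keep RRP6 if a severalfold drop is measurable.

If the spliced band is nearly undetectable, run mex67-5 rrp6Δ with both single mutants. Confirm that the deletion boosts the band and RPL22A reduces it. If either fails, try a shorter shift or another assay. If both hold, use the double mutant and harvest while the control's spliced band is still strong.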